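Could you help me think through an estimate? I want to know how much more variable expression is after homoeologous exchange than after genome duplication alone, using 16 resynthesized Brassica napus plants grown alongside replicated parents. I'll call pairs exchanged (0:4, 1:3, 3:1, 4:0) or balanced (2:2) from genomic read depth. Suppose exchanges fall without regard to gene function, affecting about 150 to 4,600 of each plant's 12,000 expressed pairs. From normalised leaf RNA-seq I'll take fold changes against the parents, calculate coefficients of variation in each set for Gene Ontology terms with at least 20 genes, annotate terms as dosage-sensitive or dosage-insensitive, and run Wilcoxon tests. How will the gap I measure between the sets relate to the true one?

The detail that matters is that exchanges fall without regard to gene function. Dosage-insensitive genes are expected to vary more, so an exchanged set enriched for them would inflate your gap. Here, though, both sets are drawn from the same 12,000 pairs, and each should contain about the same proportion of sensitive and insensitive genes.

Chance imbalance could be noticeable in a plant with only 150 exchanged pairs, but across 16 plants you have thousands, and exchanged segments generally carry a broad mix of functions. Any remaining imbalance has no preferred direction and should be small. For scale, a difference of three percentage points in composition would shift the average by only roughly 3% of the difference between the two classes. Comparing the same GO terms in both sets, within your sensitivity classes, leaves even less room for it.

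Your measured gap should therefore approximate the true one, with ordinary sampling error and no systematic inflation from gene composition. Report the difference in coefficients of variation alongside the Wilcoxon result.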